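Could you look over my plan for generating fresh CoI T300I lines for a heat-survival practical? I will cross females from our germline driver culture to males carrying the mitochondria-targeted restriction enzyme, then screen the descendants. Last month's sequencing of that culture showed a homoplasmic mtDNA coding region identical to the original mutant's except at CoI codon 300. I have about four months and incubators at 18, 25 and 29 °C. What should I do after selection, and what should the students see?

A hasty result could count every line that escapes the enzyme as T300I, although other changes at the cut site, including silent ones, also escape. Sequence the recovered lines before assigning them.

Your choice of mothers is sound. Remakes go wrong when the donor's mtDNA differs from the original at a required second site. T300I needs CoIII leucine 109 to be lethal, and the proline common in laboratory stocks rescues it. Your own culture matches the original throughout the rest of the coding region, so it already has that leucine. There is no reason to seek another donor or map modifiers.

Go ahead as planned.

1. Cross driver females to enzyme males, and propagate the recovered lines through daughters at a permissive temperature.
2. Keep lines that are homoplasmic for T300I, along with the donor or a silent mutant as a control.
3. Backcross females of each line to males from a single stock.
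4. Rehearse the practical with a few vials, shifting young adults to 29 °C and counting survivors daily.

The students should see the mutants die within about five days while the controls live on.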